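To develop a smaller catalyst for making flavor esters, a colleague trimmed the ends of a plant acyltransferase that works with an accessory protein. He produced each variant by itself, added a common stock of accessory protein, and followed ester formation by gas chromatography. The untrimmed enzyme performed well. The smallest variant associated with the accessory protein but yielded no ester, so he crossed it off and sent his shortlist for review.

Retest that variant before discarding it. An accessory protein can apparently double as a chaperone, and a trimmed enzyme made in its absence may retain binding without ever gaining activity. Success with untrimmed enzyme does not validate mixing for the variants.

Produce each variant and the parent together with the accessory protein from a dual-expression vector. Isolate unaggregated complexes and measure initial rates per enzyme with accessory protein saturating, normalizing to the parent made the same way. Rescue has little precedent and may be partial, but any variant that now works remains a candidate, provided it is manufactured by co-expression.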